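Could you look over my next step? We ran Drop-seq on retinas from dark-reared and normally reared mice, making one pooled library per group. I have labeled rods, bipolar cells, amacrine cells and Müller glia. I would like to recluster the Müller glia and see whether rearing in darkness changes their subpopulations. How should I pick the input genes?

Most people would first drop mitochondrial, ribosomal, sex and dissociation genes. That misses Cmss1 and Cdk8, which can rise throughout one library and mimic a rearing effect. Remove both from the variable features, along with Gm42418 and Malat1, keeping their counts.

Before extracting the glia, compare libraries within every retinal cell type. Flag genes shifting more than twofold in the same direction everywhere. Exclude the unrelated ones, but retain coherent biological programs. Support for the named genes is observational, so cluster both ways and see which subpopulations persist.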